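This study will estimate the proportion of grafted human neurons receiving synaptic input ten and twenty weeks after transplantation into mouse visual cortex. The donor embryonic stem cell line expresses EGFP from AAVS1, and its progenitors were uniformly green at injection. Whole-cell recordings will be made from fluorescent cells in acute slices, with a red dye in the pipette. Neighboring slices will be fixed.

Uniform labeling was established in progenitors, whereas recording follows months of neuronal differentiation. Expression can be lost over that interval, including from AAVS1. If loss accompanies maturation, green cells will understate connectivity and could mask its rise with time. Because the size of this effect is not established, we will measure visibility in every animal.

An observer blind to EGFP will select cells stained for STEM121 and MAP2. Their native fluorescence, calibrated against live slices, will give f, the targetable fraction. Anti-GFP antibody will be omitted because it reveals cells invisible during patching. Visibility will also be compared between DCX-positive and DCX-negative neurons.

The overall proportion will be p = f × v + (1 − f) × u, with v and u denoting the proportions of visible and invisible neurons receiving input. We will obtain u by patching nonfluorescent cells and confirming by staining that they are human neurons. Where u is unavailable, we will report bounds of f × v to f × v + 1 − f, before sampling error. Currents will not be attributed specifically to host input.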